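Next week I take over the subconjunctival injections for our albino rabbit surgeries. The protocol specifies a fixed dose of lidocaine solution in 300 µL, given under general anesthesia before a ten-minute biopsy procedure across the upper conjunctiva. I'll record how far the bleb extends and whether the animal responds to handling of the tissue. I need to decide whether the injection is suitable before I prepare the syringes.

I remember that volume can matter a great deal with this route. When a fixed dose of sunitinib pamoate microcrystals goes into a large bleb, retinal levels a week later are roughly 5- to 20-fold lower than with 5 µL in albino rabbits and rats. Backflow through the puncture could explain that, as could greater loss to conjunctival vessels, but neither is established. If I were placing those crystals in these rabbits, I would use 5 µL.

My job, though, is to numb the conjunctiva itself for ten minutes. The drug is already dissolved and goes directly beneath the tissue that needs it. I don't need a lasting depot or any drug in the retina next week, so that loss has no bearing here, whatever causes it. I do need the anesthetic to reach the whole field, and a tiny bleb could leave the edges uncovered.

That leaves me with the ordinary procedure.

1. I'll check the lidocaine concentration and total dose against each rabbit's weight and the approved protocol.
2. I'll draw up 300 µL aseptically, confirm adequate general anesthesia, and prepare the eye as usual.
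3. I'll lift the conjunctiva and inject slowly, keeping the needle tip in view and clear of the globe.
4. I'll watch the bleb spread beneath all the planned biopsy sites and record its extent, because coverage is the purpose of this injection.
5. I'll allow the specified onset time and check for a response before the surgeon starts. Any supplement will stay within the approved dose limit.
6. I'll keep monitoring during the biopsies and note any response to handling.

There is no reason to concentrate the solution or spend animals on a volume comparison. A wide bleb suits this job, so I'll prepare the syringes at 300 µL.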